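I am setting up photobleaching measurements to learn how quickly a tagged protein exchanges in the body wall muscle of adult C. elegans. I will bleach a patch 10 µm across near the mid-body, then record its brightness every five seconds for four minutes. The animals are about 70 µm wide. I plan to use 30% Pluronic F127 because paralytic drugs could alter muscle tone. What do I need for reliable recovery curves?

Above all, the bleached patch must stay in your measurement region, or unbleached muscle moving in will look like recovery. Gel alone lets adults shift around 120 µm between your frames. A gentle squeeze with 40 µm spacers still allows more than twice your patch width.

Use uniform 30 µm polystyrene beads, which should bring movement down to 1–2 µm. Compression is 1 − (bead diameter / worm diameter), so yours would be 0.57, within the target of 0.5–0.6. Avoid 15 µm beads, which burst adults.

Stir the beads into 30% w/v F127 at 4°C. Place the worms in 10 µL of buffer, and apply the suspension around them and to a coverslip. Within two minutes, press the coverslip evenly onto a single bead layer, then let it set at room temperature. Register the frames before measuring brightness.

Adults generally recover well from ten minutes like this. Findings differ among labs, however, so film several unbleached animals to measure drift, and compare released worms with unmounted ones.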